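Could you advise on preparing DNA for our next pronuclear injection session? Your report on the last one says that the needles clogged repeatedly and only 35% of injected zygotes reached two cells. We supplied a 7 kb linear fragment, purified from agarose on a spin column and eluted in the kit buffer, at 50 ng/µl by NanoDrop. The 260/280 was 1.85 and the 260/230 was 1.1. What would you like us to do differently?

Please send a cleaner preparation in microinjection buffer. The clogging most likely came from agarose or silica particles, and the low 260/230 suggests guanidine or agarose carryover, which could explain the poor survival. DNA at 50 ng/µl is also toxic if injected undiluted, so we should confirm what dilution was used.

1. Digest 20 to 30 µg of endotoxin-free plasmid and gel-purify the fragment away from the backbone, avoiding UV.

2. Recover it by electroelution if possible. A column can also work if you dissolve the gel completely, wash twice and spin dry.

3. Ethanol-precipitate without carrier, wash twice with 70% ethanol, and dissolve in filtered 10 mM Tris, pH 7.4, with 0.1 mM EDTA, made with embryo-grade water.

4. Spin at full speed for 20 minutes and transfer only the top two thirds to a rinsed tube, leaving particles behind.

5. Measure by Qubit, since NanoDrop can overestimate, and check for one sharp 7 kb band. Aim for a 260/230 near 2. If it stays low, drop-dialyse against injection buffer and spin again.

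Send about 30 µl at 20 to 50 ng/µl with the gel image. We'll dilute it to 1 to 2 ng/µl and spin it just before loading. If survival remains poor, buffer-only injections and uninjected zygotes will show whether the problem is at our end.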